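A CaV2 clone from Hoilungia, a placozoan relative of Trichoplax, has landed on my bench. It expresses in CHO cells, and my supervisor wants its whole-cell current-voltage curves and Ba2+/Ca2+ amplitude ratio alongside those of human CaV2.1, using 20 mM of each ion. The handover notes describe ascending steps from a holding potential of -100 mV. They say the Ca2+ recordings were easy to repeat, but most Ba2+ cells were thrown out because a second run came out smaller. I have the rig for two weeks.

Those discarded cells may have been healthy. Trichoplax CaV2 loses Ba2+ current pulse by pulse while its Ca2+ current stays steady, and even 60 s at -100 mV doesn't prevent the loss. If this relative behaves likewise, an upward series will understate its later points, probably moving the peak and midpoint negative, and the ratio will be unreliable.

What stops the loss in Trichoplax is a 50 ms prepulse to -200 mV immediately ahead of every test step. That is the main thing to try. Its mechanism is unknown, the settings aren't proven optimal, and I can't assume it works in Hoilungia, so my order will be as follows.

1. I'll deliver repeated +10 mV steps every 30 s in each ion and graph the peaks in sequence. If both series are flat, I don't need a prepulse.

2. If only Ba2+ declines, I'll double the interval to test for accumulated inactivation. I'll also patch cells in a bath that has only contained Ba2+, to rule out anomalous mole fraction effects from residual Ca2+.

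3. I'll repeat the fixed steps with the prepulse, keeping an eye on leak in case the seal suffers. Success means constant Ba2+ responses and unaltered Ca2+ responses. A decline in both ions, or one that persists now, probably has a different cause.

4. If it passes, each sweep will have a short baseline at -100 mV, 50 ms at -200 mV, a direct move to the test potential, and a return to -100 mV. Tests will span -50 to +80 mV and last 200 ms, or longer if the current hasn't peaked.

5. I'll leave 30 s between sweeps unless repeated responses show that less is safe.

6. For solution switches, I'll select cells near 100 pA in Ca2+ so that a larger Ba2+ current stays well clamped.

7. Both ions and both channels will get the same prepulse. Human CaV2.1 doesn't need it, but the ratios should come from matching protocols.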